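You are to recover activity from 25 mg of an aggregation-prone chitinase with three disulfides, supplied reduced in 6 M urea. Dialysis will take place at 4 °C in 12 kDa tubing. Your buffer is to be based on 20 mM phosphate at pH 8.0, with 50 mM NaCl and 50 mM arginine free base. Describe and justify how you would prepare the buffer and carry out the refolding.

Model answer: The formulation contains more base than its buffer can absorb, so the stated and working pH need not agree. Where an additive alters the medium, the alteration may be one reason that it works, and should be tested before it is removed.

Arginine raises this mixture to pH 10–10.5, where stronger electrostatic repulsion and faster disulfide exchange probably favour folding. One three-disulfide chitinase aggregates when the buffer is titrated back down, so returning it to pH 8 could lose this one too, despite an unchanged arginine concentration.

I would therefore adjust only the phosphate and salt, add 8.71 g/L arginine, and record the pH at 4 °C. Most would stay untitrated, while two portions would be taken to pH 9 and 8 with HCl. Using fresh urea solutions on ice, I would dilute a trial sample through 4, 2.5 and 1.75 M urea, then add half a volume of urea-free buffer containing 0.2 M arginine, reaching at most 0.5 mg/mL. One bag per condition would be dialysed for 16 hours, then 6–12 hours in fresh buffer. The remaining protein would follow whichever condition gave the most total activity at a common assay pH.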